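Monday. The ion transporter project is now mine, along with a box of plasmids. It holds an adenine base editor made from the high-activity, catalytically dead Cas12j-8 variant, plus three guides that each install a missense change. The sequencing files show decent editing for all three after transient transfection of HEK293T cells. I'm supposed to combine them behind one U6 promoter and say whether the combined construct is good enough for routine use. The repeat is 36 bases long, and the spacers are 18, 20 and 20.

What has to go between the guides? Probably just the repeats. I nearly sketched in tRNAs, reasoning that losing RuvC also costs Cas12j its RNA processing. That is true in vitro, but it predicts poorly for this editor in HEK293T, where an unaided triple array edits on a par with single guides. Apparently even a trailing HDV ribozyme can go. The tRNAs would cost me some 140 bases with no established need.

I'll order three consecutive repeat-spacer units and a terminator. That makes 108 bases of repeats, 58 of spacers and about seven for starting and stopping, so 173 plus cloning ends.

There isn't much precedent, so I want five conditions in triplicate: the array, the three singles and their mixture. All get equal editor and equal total guide DNA. For each target adenine I'll compute array over control.

Matching the mixture within replicate noise means I'm finished. A shortfall shared with the mixture suggests dilution or competition for editor. Only a deficit peculiar to the array justifies trying shuffled spacers, a final repeat or an end ribozyme, with internal elements last.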